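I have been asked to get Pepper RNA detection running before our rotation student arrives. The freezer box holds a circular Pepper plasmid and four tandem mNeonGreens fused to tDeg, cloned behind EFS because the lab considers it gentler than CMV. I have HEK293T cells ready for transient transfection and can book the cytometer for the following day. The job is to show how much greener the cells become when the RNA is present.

What keeps my negative control dark? The cells have to destroy unbound reporter as fast as they make it, and being gentler than CMV does not guarantee that. EFS can apparently outrun degradation here, so I would probably get two green populations only about twofold apart. UbC should give nearer tenfold. With miniCMV I expect a dark control but less signal, for about sixfold.

So cloning comes first. I will build UbC and miniCMV versions and transfect all three reporters with and without Pepper, keeping its expression comparable. At 24 hours I will divide mean fluorescence with Pepper by mean fluorescence without it, noting whether I subtract autofluorescence, since that raises the ratio. I will keep the highest ratio that comes with a nearly dark control and enough signal.

An untagged reporter behind the same promoter will check the degron, which should remove about nine tenths of the fluorescence. If a correct construct still glows, I will compare transcripts by qRT-PCR and go weaker. The evidence for this ranking is thin, so my own comparison decides.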